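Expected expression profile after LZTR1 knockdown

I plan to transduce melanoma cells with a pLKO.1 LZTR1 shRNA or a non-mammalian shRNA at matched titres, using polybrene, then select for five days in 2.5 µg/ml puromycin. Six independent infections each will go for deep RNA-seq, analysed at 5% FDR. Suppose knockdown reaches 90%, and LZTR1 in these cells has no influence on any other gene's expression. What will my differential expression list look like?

Let's start with what differs between our two arms. By assumption, losing LZTR1 changes nothing else, so we might expect a list with one entry. But the arms also express different small RNAs, and each has its own activity.

An shRNA guide loaded into Argonaute behaves like a microRNA. Pairing of just nucleotides 2 to 8 with a 3′ UTR can lower a transcript, and any such seed occurs in hundreds to thousands of messages. Our control has a different seed, so it cannot cancel this. Being non-mammalian only means that it lacks a full-length target, and it will repress its own set of partial matches.

Would these effects be large enough to see? Many are roughly 10 to 40%, with some reaching twofold, and a hairpin giving 90% knockdown is clearly well loaded. Six infections per arm with deep sequencing can detect many changes of that size. The same hairpin produces the same off-targets every time, so replication makes them more significant. The 5% FDR offers no protection, because these are real expression differences.

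We might also worry about responses to virus, polybrene and puromycin. With matched titres and identical selection, those should largely cancel and contribute much less.

So we should expect LZTR1 down about tenfold, a log2 change near −3.3, along with many other genes, roughly hundreds and possibly over a thousand. The downregulated genes should be enriched for matches to the LZTR1 hairpin's seed, while the apparently upregulated ones will include targets of the control. Secondary responses could even produce convincing pathway enrichment, in autophagy or proliferation for example. To attribute anything to LZTR1, we need agreement among two or three hairpins with different seeds, or with CRISPRi, ideally with rescue by shRNA-resistant LZTR1. Under our assumption, the extra changes would neither reproduce across methods nor be rescued.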